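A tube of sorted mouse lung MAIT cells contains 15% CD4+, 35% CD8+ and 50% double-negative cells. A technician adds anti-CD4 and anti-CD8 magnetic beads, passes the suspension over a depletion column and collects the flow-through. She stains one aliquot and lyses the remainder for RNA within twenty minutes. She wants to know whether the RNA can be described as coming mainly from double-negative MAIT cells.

The answer follows from tracking each subset from the starting tube to the moment of measurement.

1. Start with N cells. A subset making up a fraction f contributes N × f cells.

2. Let s be the fraction of that subset left after depletion. Its number becomes N × f × s. A working column makes s small for cells bearing either target and leaves it near one for double-negative cells.

3. Let g represent any later net change through division, death or altered marker expression. The measured number is N × f × s × g. Dividing by the total gives the subset's share as fsg divided by the sum of fsg over all three subsets.

4. Decide whether later events can matter. They can when MAIT cells are transferred into Rag2−/−γC−/− mice, exposed briefly to anti-CD4 and anti-CD8, and examined at least two weeks after transfer. That treatment clears conventional T cells yet leaves the eventual MAIT subset split largely intact. The evidence is limited, and whether s, g or both explain it is unknown. Here, labelled cells are physically held on a column and the rest are lysed within twenty minutes. There is no time for expansion, so g equals one.

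5. Apply the ordinary depletion formula. Assuming full recovery of double-negative cells, their share is 0.50 / (0.50 + 0.15 × s4 + 0.35 × s8), where s4 and s8 are the fractions of CD4+ and CD8+ cells escaping capture. If each were 0.05, the share would be 0.50 / 0.525, or about 95%.

6. Obtain the actual purity from the stained aliquot. Use detection clones that the bead antibodies do not block, so that escaped cells cannot pass as double-negative.

The usual interpretation holds. Once that routine check passes, she can describe the RNA as mainly from double-negative MAIT cells and report the measured purity.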